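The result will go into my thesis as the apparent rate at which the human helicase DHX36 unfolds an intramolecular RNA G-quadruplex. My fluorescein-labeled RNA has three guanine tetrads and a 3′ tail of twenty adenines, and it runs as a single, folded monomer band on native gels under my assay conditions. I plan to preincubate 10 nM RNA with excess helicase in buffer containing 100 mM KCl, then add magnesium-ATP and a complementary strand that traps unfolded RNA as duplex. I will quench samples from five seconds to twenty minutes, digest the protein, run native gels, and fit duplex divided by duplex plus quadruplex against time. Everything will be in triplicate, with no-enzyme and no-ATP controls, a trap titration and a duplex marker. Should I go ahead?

The gel reports the share of fluorescent RNA that ends up as duplex after the protein is removed. Does that share faithfully count molecules? Each RNA carries the same label, and taking a ratio within a lane cancels loading differences. Fluorescein brightness can change with nearby base pairing, but a substantial change would show in the total lane signal as conversion proceeds. The duplex marker and the single starting band make the assignments clear.

Could duplex form without the helicase? A complementary strand can capture a quadruplex that opens spontaneously, including during sample processing. However, three RNA tetrads in 100 mM potassium are very stable, so this should be slow, and the no-enzyme control measures it directly. DHX36 can also disturb a quadruplex just by binding, which matters given the preincubation. The no-ATP control will show how much product that route contributes.

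The step I most want to question is whether capture keeps up with unfolding, since an intramolecular quadruplex can refold before the trap finds it. The captured fraction depends on the competition between annealing, which rises with trap concentration, and refolding, which does not. If capture is limiting, adding trap will speed product formation, whereas trap that sequesters the enzyme will slow it. The planned titration tests both possibilities, and calling the result an apparent rate properly ties it to the stated conditions.

Will the reaction fall within the sampling window? DHX36 needs a single-stranded 3′ extension to load, and twenty adenines provide enough room. Preincubation with excess enzyme largely removes initial binding and enzyme recycling from the time course. Five seconds to twenty minutes spans a 240-fold range, enough to define half-times from around ten seconds to several minutes, and triplicates will show how reproducible the fit is.

Yes, go ahead as planned. I am fairly sure this assay will support the apparent unfolding rate you intend to report, because the plausible complications are already covered by your controls.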